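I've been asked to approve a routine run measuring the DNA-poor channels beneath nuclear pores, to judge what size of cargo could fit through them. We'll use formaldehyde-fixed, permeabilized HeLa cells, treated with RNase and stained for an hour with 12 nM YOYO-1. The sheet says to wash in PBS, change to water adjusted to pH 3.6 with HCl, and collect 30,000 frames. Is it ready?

One line swaps the entire medium in seconds, and the analysis then treats the geometry as untouched. I can't assume that just because a specimen is fixed. It may still respond to new surroundings, and to how quickly they arrive.

With so little salt I'd have guessed at swelling. In fact, fixed human nuclei plunged to this pH lose something like 40% of their volume in ten minutes, for reasons unknown. That number is provisional, but the channels would be measured inside a contracted nucleus, and I might wrongly exclude cargo that fits. Rescaling can't be trusted to recover such fine structure.

So it isn't ready. Reaching a similar pH over hours distorts much less, and gives better localization data too. I'll replace the water step with sealing in fresh PBS plus 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. We'll allow three to five hours, check a parallel sample for a pH near 3.7, and record when isolated flashes appear. I'll also require paired confocal volumes, which test for gross contraction, though they can't vouch for individual channels.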